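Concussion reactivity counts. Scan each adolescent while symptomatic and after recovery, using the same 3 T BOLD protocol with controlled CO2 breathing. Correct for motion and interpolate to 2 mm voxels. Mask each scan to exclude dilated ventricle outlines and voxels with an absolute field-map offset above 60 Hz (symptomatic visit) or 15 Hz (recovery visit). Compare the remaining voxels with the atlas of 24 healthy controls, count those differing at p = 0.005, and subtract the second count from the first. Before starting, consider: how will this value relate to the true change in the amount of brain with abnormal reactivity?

A difference between counts measures change only if both counts cover the same tissue. Here, the symptomatic scan retains voxels up to 60 Hz off resonance, while the recovery scan retains only those within 15 Hz. Any abnormal voxel between those limits can be counted at the first visit but not at the second, so it appears to have recovered even if nothing changed.

The affected volume is unlikely to be small. At 3 T, 15 Hz is only about 0.12 ppm, and residual field variation across a shimmed brain is commonly a few tens of hertz. The 60 Hz limit mainly removes tissue near the sinuses and ear canals, whereas the 15 Hz limit could remove roughly a quarter to a half of the brain, especially inferior frontal, temporal and posterior fossa regions. As an illustration, if 6,000 evenly distributed voxels were abnormal at both visits and the stricter mask removed a third of them, the result would be 2,000 voxels, or 16 mL, of apparent recovery.

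Chance findings add to this bias. At p = 0.005, roughly 150,000 voxels yield about 750 false positives. These would cancel on average with equal masks, but the smaller recovery mask contains fewer. The tissue counted only at the first visit is also more prone to distortion and signal loss, which may contribute further spurious abnormalities.

The value will therefore be biased upward, overstating the reduction in abnormal brain, and it could show improvement where there is none or conceal worsening. The remedy is to apply one field-offset limit to both visits and count only within the intersection of each adolescent's two masks, including the ventricle exclusions, where atlas data are also valid. Converting the original counts to percentages would not suffice, because the two masks would still sample different regions.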